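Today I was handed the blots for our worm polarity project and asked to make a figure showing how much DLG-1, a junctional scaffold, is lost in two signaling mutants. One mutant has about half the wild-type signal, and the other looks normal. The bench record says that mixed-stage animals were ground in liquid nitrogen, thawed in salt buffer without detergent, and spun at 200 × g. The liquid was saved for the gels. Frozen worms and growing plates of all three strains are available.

Before I label an axis "DLG-1 abundance," I need to know what stayed in those tubes. DLG-1 sits at membranes, and without detergent even 200 × g could pellet much of it, to a different extent in each strain. The weak band might reflect relocation, and the normal band might hide a change. More supernatant blots cannot settle either question.

My priority is to boil matched whole worms in SDS buffer and blot them uncleared. I will also repeat the original preparation for all three strains, saving some input and resuspending each pellet to its supernatant's volume. Loading equal volumes gives me the pelleted share, p = P/(P + S), and the two signals should sum to about the input.

If my loading control partitions alike, I expect:

supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).

I will plot totals and p separately, and write "loss" only where the total falls. If p rises, I will check that grinding was comparable and image DLG-1 against a membrane marker, since aggregates and unbroken tissue also sediment.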